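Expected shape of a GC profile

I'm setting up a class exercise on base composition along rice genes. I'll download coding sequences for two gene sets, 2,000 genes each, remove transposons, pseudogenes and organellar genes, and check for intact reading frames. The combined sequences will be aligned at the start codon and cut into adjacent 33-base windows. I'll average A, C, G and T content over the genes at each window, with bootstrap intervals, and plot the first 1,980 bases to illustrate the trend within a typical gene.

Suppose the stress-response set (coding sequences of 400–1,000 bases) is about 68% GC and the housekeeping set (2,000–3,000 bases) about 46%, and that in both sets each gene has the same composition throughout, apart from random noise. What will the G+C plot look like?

Followed from its start codon, a stress-response gene stays at about 68% GC until it ends, somewhere between bases 400 and 1,000. A housekeeping gene stays at about 46% through the whole plotted range. Neither changes along its length, and each 33-base window holds exactly eleven codons, so codon position adds no oscillation.

What matters is whether a gene is still present when a window is measured. Through the first 400 bases, all 4,000 contribute, giving a mean of 57%. The GC-rich genes then drop out. If their lengths are evenly spread, half remain at base 700, giving (1,000 × 68 + 2,000 × 46)/3,000, or about 53%. Beyond base 1,000, only housekeeping genes remain. The resulting eleven-point fall dwarfs the sampling uncertainty, which is roughly a few tenths of a point. Bootstrap intervals will follow the fall tightly, because resampling preserves the link between length and composition.

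The plot will therefore be flat near 57% to about base 400, decline to 46% by about base 1,000, and stay flat to base 1,980. The exact curve of the decline depends on the short genes' length distribution. It will look like a 5′ to 3′ gradient although no gene has one, so it does not represent a typical gene. Plotting the sets separately, with the number of contributing genes at each window, will give flat lines at 68% and 46%. Alternatively, subtracting each gene's own mean before averaging will give a flat line at zero.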